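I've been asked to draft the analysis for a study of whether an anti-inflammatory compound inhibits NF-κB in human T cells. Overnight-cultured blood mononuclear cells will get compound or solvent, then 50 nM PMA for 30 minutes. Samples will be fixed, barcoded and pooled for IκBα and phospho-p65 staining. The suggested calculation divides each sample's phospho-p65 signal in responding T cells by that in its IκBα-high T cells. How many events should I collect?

I'd ordinarily fret about staining differences between tubes, but pooling the barcoded samples removes those. Before counting events, though, I notice that the denominator assumes some cells will sit out the stimulation. That expectation comes from what cells need for their eventual output, and I'm looking near the start of the process. An input that can't carry cells to the end may still take every one of them through the first stage.

For T cells, omitting ionomycin limits cytokine production. It needn't limit the number that degrade IκBα, probably because protein kinase C can drive IκB kinase. My supposed resting cells in the solvent sample would be just the tail of an activated peak, which would shrink the apparent response. With an inhibitor that blocks IκBα degradation, that gate would fill with truly inactive cells. The denominator would change meaning with treatment, and no number of events would repair it.

I'll plan on PMA alone activating essentially all T cells at this dose and time. B cells can't be my reference, since they all respond too. Monocytes show no robust response, but their baseline belongs to another lineage. So each donor needs unstimulated samples, with and without compound, in the barcode pool. I'll calculate the change in median IκBα and phospho-p65 across the whole CD3 gate against the matching unstimulated sample, and set the event count once a pilot has shown how large those shifts are.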